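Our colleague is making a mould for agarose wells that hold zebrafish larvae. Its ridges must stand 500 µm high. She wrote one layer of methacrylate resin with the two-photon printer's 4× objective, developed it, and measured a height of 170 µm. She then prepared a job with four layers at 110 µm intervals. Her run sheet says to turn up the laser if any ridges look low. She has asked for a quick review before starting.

The sum 3 × 110 + 170 gives 500 µm only if the stack survives the solvent. A lone layer's height probably includes weakly crosslinked margins that make poor joints. Ridges can therefore overlap on paper and still emerge low, crooked or missing.

The fallback on the run sheet also needs changing. Turning up the laser may make a faulty ridge taller while leaving it unsound, and a slower scan should not be expected to mend it either. At an exposure that single layers survive, the first correction is a smaller interval.

She should write 500 µm test blocks at intervals from 10 to 110 µm, across several powers and speeds, with the mould's hatching and substrate preparation. After normal development, side views will show which keep their shape and height. She should use the largest interval that does so reliably, watching for overgrowth at the tightest ones, and shorten the job by raising speed.

She can budget for an interval around a fifth of her estimate, although that figure comes from a single system. Images of the mould before and after washing will confirm her choice.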